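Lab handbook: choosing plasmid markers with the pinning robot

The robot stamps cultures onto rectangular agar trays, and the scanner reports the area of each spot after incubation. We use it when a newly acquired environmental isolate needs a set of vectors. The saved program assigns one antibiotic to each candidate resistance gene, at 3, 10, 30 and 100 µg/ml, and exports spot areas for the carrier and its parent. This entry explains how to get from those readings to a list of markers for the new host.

Accept any gene that already gives clean selection. For the others, a negative scan describes one drug on one medium, so complete these steps before discarding them.

1. Express the candidate from a strong promoter on a plasmid maintained by a proven marker. Otherwise, weak expression or plasmid loss could explain the failure.

2. Add trays of related drugs that the gene should counter. This is the saved program's biggest omission. Always pair ampicillin with carbenicillin for a β-lactamase, since ampR in Eubacterium limosum can select on carbenicillin agar while giving no advantage on ampicillin agar.

3. Titrate each drug separately at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, pinning carrier and parent on opposite halves of each tray. Doses do not transfer between analogues, and threefold steps can jump over a window narrower than twofold.

4. Record the lowest dose that fully inhibits the parent and the highest that supports the carrier, because these bound the usable range. If both stop at the same step, subdivide the interval below it.

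5. Repeat each series in broth, using deep-well blocks. Protection can appear in liquid when the scanner sees none on agar, and liquid maintenance may need its own drug or dose.

6. Spread fresh transformants by hand beside a no-DNA control, and confirm the plasmid in the colonies. Pins deposit dense spots, which can exaggerate resistance.

7. Log a verdict for every drug and medium, marking omitted combinations as untested, so that nobody mistakes a partial screen for a rejection.

8. If the gene still fails, try another against the same drug. For example, tet(M) may work where tet(W) does not.

The E. limosum examples rest on limited, mostly qualitative evidence. Carbenicillin will not always be better, so take working doses from your own isolate.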